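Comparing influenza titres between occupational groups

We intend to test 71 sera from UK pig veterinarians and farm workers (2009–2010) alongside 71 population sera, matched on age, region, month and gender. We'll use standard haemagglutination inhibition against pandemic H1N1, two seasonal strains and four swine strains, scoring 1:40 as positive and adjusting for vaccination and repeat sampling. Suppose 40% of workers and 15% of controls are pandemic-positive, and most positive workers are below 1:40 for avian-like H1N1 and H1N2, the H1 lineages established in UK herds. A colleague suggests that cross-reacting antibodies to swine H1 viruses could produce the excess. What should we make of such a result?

Your colleague's mechanism is possible, since H1 antibodies can cross-react and pig workers have more opportunity to acquire them. But it has a lot to explain. Your percentages mean about 28 positive workers against 11 controls, an excess of roughly 17 people. Antibodies raised by a swine virus should usually inhibit that virus at least as well as the antigenically distinct pandemic strain. If they produced the excess, most positive workers should therefore also be positive for avian-like H1N1 or H1N2. You would be seeing the opposite, and the minority who react to both could just as well have had pandemic infection that broadened their response. Provided the swine antigens represent the herd viruses and perform well with reference sera, this route is unlikely to explain much.

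The other candidate is classical swine H1N1, whose haemagglutinin is much closer to the pandemic one. However, avian-like H1N1 displaced it in UK pigs during the 1990s. To account for the gap, about a quarter of your workers would need to retain cross-reactive titres from that old exposure, while mostly lacking titres to the viruses they have worked around since. That could apply to a few long-serving people, but is a strained explanation for the whole difference. Age matching also deals with older people's antibodies from historical human H1N1.

I would read the result as good evidence of more pandemic H1N1 infection among the pig workers, with a crude prevalence ratio of about 2.7, assuming it holds after your vaccination adjustment. Cross-reaction is unlikely to be the main cause, and showing the individual pandemic and swine titres side by side would make that case to your colleague. The result would not identify who infected them, because the pandemic virus was circulating in both people and UK pigs during that period.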